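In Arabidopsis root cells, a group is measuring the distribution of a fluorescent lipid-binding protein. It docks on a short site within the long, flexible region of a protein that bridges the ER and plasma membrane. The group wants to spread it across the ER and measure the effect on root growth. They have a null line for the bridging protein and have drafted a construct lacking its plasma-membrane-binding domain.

Pilot grafts of the docking site on a well-behaved ER protein, keeping the truncation for comparison. The reasoning starts from what produces the signal.

At low occupancy, partner fluorescence at a location is roughly B + k × N × A. Here B is background from free partner, k is a constant, N is the local number of docking sites and A is their accessible fraction.

Truncation is meant only to redistribute N. However, a long disordered linker may need both ends anchored. Yeast Ist2 lacking its plasma membrane anchor mislocalizes and apparently aggregates, which could lower N and A together. Poor growth would then be ambiguous. Reanchoring rescues Ist2 but returns N to contacts.

A graft omits most of the linker, although it remains untested. Protect A by trying ER-side spacers of roughly 25 to 40 residues. Assess N in the null line against full-length protein and an ER marker, requiring a nuclear ring. Estimate B with a docking-site mutant, then measure growth.

Labs' findings conflict, and plants may tolerate a free linker, so image the truncation too.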